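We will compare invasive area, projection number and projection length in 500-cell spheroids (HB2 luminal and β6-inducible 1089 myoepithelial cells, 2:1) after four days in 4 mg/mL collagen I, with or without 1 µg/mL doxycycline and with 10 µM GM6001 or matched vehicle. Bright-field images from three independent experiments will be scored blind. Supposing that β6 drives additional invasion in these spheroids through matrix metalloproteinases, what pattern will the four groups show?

Doxycycline induces β6 in the myoepithelial cells, and GM6001 broadly inhibits matrix metalloproteinases, so the key comparison is the size of the doxycycline effect with and without inhibitor. Doxycycline can itself inhibit these enzymes, but 1 µg/mL is only about 2 µM, well below the tens of micromolar or more generally needed. Any slight inhibition would also oppose the predicted increase, so it does not alter the reading.

We will test the doxycycline-by-GM6001 interaction for each measure, treating the three experiments as the replicates. Because baseline invasion into dense collagen may also need proteolysis, GM6001 may lower both groups. The evidence for metalloproteinase dependence will be the loss of the gap between them.

Induced spheroids with vehicle should therefore show the largest invasive area and the most numerous and longest projections. Uninduced spheroids with vehicle will show lower, baseline invasion. Both GM6001 groups will lie at or below that baseline and close to each other, with the additional invasion caused by β6 largely or wholly abolished.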